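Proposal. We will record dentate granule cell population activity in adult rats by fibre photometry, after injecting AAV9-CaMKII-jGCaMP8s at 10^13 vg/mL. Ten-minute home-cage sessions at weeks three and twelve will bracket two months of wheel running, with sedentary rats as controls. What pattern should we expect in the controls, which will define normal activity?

Review. Your reference animals also carry the sensor. Whenever a measuring tool touches living tissue, the baseline may include the tissue's response to it. Recording pipettes can underestimate neuronal connections despite clean traces, possibly because their leaking contents silence synapses.

I suspect that your controls will instead be overactive, so that exercise would be tested on an epileptic circuit. In mice, strongly expressed jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures. These typically cluster at weeks six to eight, but can begin at weeks two to four with an implanted fibre, so even your first session may be affected, and ten-minute recordings could easily miss them.

Rats may differ, but seizure risk should come before signal size. Substitute GCaMP6f, which seldom has this effect in mice. Then check by piloting dilutions for twelve weeks with fibres implanted, recording 24–48 hours of EEG and video weekly alongside GFP controls.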